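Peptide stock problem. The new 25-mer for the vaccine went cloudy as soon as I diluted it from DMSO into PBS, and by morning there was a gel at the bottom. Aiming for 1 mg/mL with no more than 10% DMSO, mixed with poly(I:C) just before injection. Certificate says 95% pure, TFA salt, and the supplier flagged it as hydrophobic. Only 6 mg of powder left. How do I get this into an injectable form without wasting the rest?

Try 5% dextrose instead of PBS, since salt and neutral pH often make hydrophobic peptides gel. Don't inject the gelled batch, and test using leftover DMSO stock before touching more powder.

1. Make a fully clear 10 to 20 mg/mL stock in dry DMSO, using only 1 mg if you need powder. Warm to 37°C and bath sonicate briefly if necessary.

2. Add 5 µL of 10 mg/mL stock to 45 µL of sterile 5% dextrose while mixing. Each test costs just 50 µg.

3. If it clouds, adjust the diluent for the peptide's net charge, using about 10 mM acetic acid if basic or dilute sodium bicarbonate if acidic.

4. Add poly(I:C) at the dosing ratio, wait an hour and spin to check for a pellet. Positively charged peptides can precipitate with it, so if only this step fails, inject them separately at the same site.

5. Freeze the DMSO stock in single-use aliquots and dilute just before dosing. Avoid filtering anything cloudy, as you'll lose peptide.

If it still gels, try 0.5 mg/mL at twice the volume, if your protocol allows. The fallback is a Montanide ISA 51 emulsion, with matched controls, or resynthesis with solubilizing residues outside the epitope. Keep the gel, since lyophilizing it and redissolving in DMSO may recover material for tests.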